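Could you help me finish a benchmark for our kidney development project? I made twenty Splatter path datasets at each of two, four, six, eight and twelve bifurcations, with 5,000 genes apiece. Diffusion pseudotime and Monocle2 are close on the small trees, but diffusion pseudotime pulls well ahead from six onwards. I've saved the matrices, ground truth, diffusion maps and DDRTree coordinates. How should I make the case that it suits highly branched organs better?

First find out whether your big datasets are still shaped like trees. Nothing in Splatter stops a tip from landing beside an earlier segment. Such short-circuits become commoner with branching, and Monocle2 can be more sensitive to them than diffusion-based methods. That alone could open your gap, although the evidence is too narrow to assume so.

1. For every dataset, construct neighbour graphs from the normalized matrix, the diffusion map and the DDRTree coordinates. Calculate S = edges between branches sharing no branchpoint / all edges. S is unvalidated, so look for folding by eye as well.

2. If S is high in all three, suspect Splatter. If only one embedding is affected, retry it with extra dimensions.

3. Chart S across your five sizes, then accuracy against S among each size's twenty replicates. Build your main figure from sizes with low S, and show the rest separately.

4. Redo everything in PROSSTT, including S, with constant cells per branch.

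You have your case if the advantage holds on well-separated trees from both simulators. If it appears only at high S, you have shown tolerance of overlap.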